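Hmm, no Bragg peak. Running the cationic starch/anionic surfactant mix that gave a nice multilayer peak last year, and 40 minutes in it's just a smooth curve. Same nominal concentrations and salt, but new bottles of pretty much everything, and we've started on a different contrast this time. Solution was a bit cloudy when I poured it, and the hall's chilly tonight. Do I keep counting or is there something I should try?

Check the contrast before spending more time counting. A Bragg peak needs a difference in scattering length density between the surfactant layers and the hydrated starch between them, and deuterated surfactant on D2O, or hydrogenous surfactant on null water, can nearly erase it. Put the new values into last year's model. If the peak vanishes, your sample may be fine, so finish this curve and run last year's contrast next. Without a model, just run that contrast now, as it's the most useful test either way.

Meanwhile, make sure your Q range covers the old peak position, and split the run into ten-minute slices. If the curve is still changing, give it another hour or two, since multilayers can grow slowly. Look at the detector image too, because off-specular intensity at the expected Q can reveal layering.

If the peak should be visible, temperature is next. Your surfactant may be crystallising, particularly if it's SDS, whose Krafft point is around 16 °C and much higher with potassium present. Warm some leftover mix to 30 to 35 °C. If it clears, pour a fresh warm sample and hold the trough at last year's temperature, or about 25 °C, with the lid on.

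Cloudiness that survives warming is probably starch/surfactant complexes. That can be normal where multilayers form, but settling flocs can deplete the surface. A new starch batch may differ in charge density or moisture, shifting the charge ratio at the same nominal concentration, and a purer surfactant can change the layering too. Make vials at half, the same and twice the surfactant concentration, using last year's starch cooking and mixing procedure, and run whichever looks most like last year's sample. If any old bottles survive, swap the starch back first.

If the old contrast gives a peak and the new one still lacks a predicted peak under the same conditions, deuteration itself may be changing how much material assembles beneath the monolayer. That isn't established for starch, so compare both mixes by ellipsometry before fitting them with one multilayer coverage.

If the old contrast is also smooth and unchanging after a couple of hours at the right temperature, move to your next system and screen the new batches offline by ellipsometry.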